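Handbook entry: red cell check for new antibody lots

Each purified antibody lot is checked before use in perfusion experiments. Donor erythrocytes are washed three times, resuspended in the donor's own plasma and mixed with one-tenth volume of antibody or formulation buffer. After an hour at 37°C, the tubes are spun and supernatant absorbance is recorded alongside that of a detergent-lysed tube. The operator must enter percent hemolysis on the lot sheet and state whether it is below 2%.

Buffer subtraction, the standard calculation, can conceal hemolysis when washed cells sit in protein-free medium, because a test protein may suppress background lysis. That situation calls for an albumin baseline. Here, every tube contains plasma, so proceed normally.

1. Use the formulation-buffer tube as zero, because plasma proteins already protect control and test cells alike.
2. Calculate 100 × (antibody − buffer) / (detergent − buffer) from the absorbances, which expresses added release relative to complete lysis.
3. Pass lots below 2%. An extra albumin control is unnecessary because plasma supplies abundant albumin.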